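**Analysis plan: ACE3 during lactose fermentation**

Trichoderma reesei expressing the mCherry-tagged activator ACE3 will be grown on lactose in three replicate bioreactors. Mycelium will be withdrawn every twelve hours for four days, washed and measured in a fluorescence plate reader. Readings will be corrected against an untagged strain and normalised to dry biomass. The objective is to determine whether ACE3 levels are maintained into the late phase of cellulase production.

Detached mCherry would also fluoresce, and this fusion's stability on lactose is untested, so readings will be paired with time-matched anti-mCherry blots. Because extraction could itself cause cleavage, the 24-hour and 96-hour samples will be divided between routine extraction and immediate TCA lysis, then run together. If both TCA lysates contain mostly full-length fusion, fluorescence will serve as the measure of ACE3. If fragments are prominent in either, we will report fluorescence only as mCherry signal and judge ACE3 persistence from the full-length band in TCA lysates.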